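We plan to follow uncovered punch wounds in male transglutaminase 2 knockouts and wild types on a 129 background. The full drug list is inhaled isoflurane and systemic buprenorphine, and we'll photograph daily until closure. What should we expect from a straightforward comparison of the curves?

Whenever the controls are medicated too, I ask whether the medication could make them resemble the test group and so conceal a difference. Bupivacaine injected at a wound can do that, slowing early closure for days in both genotypes without changing the finishing day. Findings differ among labs, so those who use it should check overlapping curves by repeating without it.

That particular concern requires a local anaesthetic, and your list contains none. Go ahead with your two groups. On this background, the reasonable expectation is that knockouts will have larger wounds around day 5, with both groups eventually closing. Express each area as a fraction of day 0, and compare days 0–5 with the mouse as the unit.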